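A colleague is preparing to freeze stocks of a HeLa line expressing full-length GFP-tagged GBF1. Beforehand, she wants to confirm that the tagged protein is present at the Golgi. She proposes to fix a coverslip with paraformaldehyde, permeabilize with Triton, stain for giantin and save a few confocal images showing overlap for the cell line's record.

Review: The plan suits its purpose. GBF1 in permeabilized HeLa cells does deserve a second look, because this is where a truncation can appear normally localized after losing most of its Golgi pool. Fixation can also remove the Golgi signal of other truncations. Labs do not all see the same thing, so anyone deciding whether a domain is needed should check stained cells against a live measurement of Golgi fluorescence as a proportion of the cell's total.

Her construct, though, is the full-length protein, and her question is simply whether it is present at the Golgi. That localization is seen in both living and fixed HeLa cells. She is neither ranking mutants nor estimating how much protein is bound, so a live measurement would add work without changing her answer.

She should use the giantin channel to locate the Golgi and look for GFP concentrated in the same structure. The plan is approved as written, and clear overlap is sufficient to record Golgi localization and freeze the stocks.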